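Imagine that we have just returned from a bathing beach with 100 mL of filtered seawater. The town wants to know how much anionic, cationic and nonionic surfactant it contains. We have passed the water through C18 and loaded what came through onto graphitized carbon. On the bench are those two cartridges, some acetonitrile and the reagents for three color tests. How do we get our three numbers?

You may be tempted to collect everything in one tube for a stronger color. But consider what the cartridges have done for you. Most of the recovered anionics are on C18, most of the recovered cationics are on carbon, and nonionics are on both. Reunite them, and anionics hide cationics from the dye, probably by pairing with them. Meanwhile, cationics pass for nonionics in the cobalt thiocyanate test.

So we elute into two tubes, dry them, and dissolve each residue in a known volume of pure water. We run all three tests on both, each against its cartridge blank, because the sorting is imperfect. For each class, we multiply concentration by extract volume, add the two amounts, and divide by our 100 mL. The adding happens on paper, at the very end.

Even then, expect cationics to read low. Only a few surfactants have been checked this way, so take a mixed standard in salt water through the procedure yourself. And before you believe a cationic nondetect, spike a replicate extract and see whether the spike shows up.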